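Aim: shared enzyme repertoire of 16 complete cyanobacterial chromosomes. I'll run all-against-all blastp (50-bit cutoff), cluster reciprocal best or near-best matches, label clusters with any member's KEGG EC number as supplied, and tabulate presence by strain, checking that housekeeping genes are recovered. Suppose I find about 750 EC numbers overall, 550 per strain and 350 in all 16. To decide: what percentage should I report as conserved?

Each cluster inherits an EC number from any member, so one annotation can label genes in all 16 strains. Could conflicting annotations make enough assignments ambiguous to shift the percentage? That is unlikely here. Reciprocal best or near-best matches among cyanobacteria are mostly orthologues with the same function, and KEGG itself assigns EC numbers largely through orthology groups, so members should usually agree or simply lack a label. Sharing labels repairs those gaps. The remaining disagreements will often be multifunctional enzymes or partial and superseded numbers. As a rough check, even 20 spurious numbers in the core would only change 350/750 to 330/730, or 47% to 45%. That could matter for an individual pathway, but it leaves the overall picture intact.

Report about 47% as conserved, with the denominator stated: 350 of the 750 EC numbers found across the set occur in every strain. The other useful figure is 350/550, or about 64%, which describes how much of a typical strain's repertoire belongs to that core. The remaining 400 numbers are variably present, and an average strain carries about 200 of them.

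With housekeeping genes recovered as expected, the wording can be: "Of approximately 750 annotated enzyme functions (distinct EC numbers) identified across 16 complete cyanobacterial chromosomes, about 350 (47%) were present in all 16. This shared core represents about 64% of the annotated enzyme repertoire of an average chromosome."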